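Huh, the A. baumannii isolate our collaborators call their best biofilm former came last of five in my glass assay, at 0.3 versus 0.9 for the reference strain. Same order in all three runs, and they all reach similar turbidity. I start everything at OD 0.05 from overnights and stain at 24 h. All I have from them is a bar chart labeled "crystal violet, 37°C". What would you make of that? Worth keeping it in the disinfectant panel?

I'd keep it. Three matching runs suggest it really does leave less biofilm in your assay, and similar turbidity argues against poor growth. But A. baumannii rankings often change with conditions, so you could both be right.

1. Surface is my best bet. They probably used polystyrene, and many isolates attach much better to plastic than to glass.
2. Medium or timing may differ. Ask for their medium, plate type, incubation time, shaking and wash method, and whether they included your reference strain.
3. Starters may differ too. Static ones tend to give much more biofilm on glass at 24 h than shaken ones, even diluted to the same OD. If you shake yours, compare both kinds at the same age. Static starters may lift all five without changing the order, so use one method throughout the panel.
4. You may be washing it away. Look for a pellicle or loose flakes before rinsing, and try gentle dipping if you see either.
5. It may be a variant or the wrong stock. Restreak from the freezer, check for mixed opaque and translucent colonies, and test them separately.

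The quickest check is to run the isolate and reference on glass and polystyrene side by side, in your medium and theirs, with blanks for each, staining at 24 and 48 h. If it stays weak under their exact conditions, request a fresh stock.

For the panel, count CFU on untreated carriers, since crystal violet measures biomass rather than viable cells. Around 10^6 per carrier generally leaves room to show a 4 log kill. If it falls short, grow it longer or move the whole panel to a surface that suits all five.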